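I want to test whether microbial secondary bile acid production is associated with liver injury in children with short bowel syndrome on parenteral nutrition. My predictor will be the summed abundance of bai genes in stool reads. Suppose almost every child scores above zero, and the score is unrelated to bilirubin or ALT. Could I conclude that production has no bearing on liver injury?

No, because your predictor may not measure production. In such children, even stools with barely any secondary bile acids yield baiA, baiB, baiCD, baiF and baiH, all of which feed your sum. Measure fecal bile acids in a subset including non-producers, and assess the genes individually. Try baiE first as a replacement, letting baiG and baiI corroborate it without being required. Catch divergent carriers by widening your references, since looser thresholds can admit baiE-like genes outside complete operons. Then refit the liver model with a predictor that tracks the measurements.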